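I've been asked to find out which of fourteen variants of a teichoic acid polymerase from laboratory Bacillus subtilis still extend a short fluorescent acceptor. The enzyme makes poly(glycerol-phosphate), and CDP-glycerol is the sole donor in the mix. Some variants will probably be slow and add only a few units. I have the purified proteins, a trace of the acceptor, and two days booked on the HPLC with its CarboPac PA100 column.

The main job is to compare each reaction with a no-enzyme run and look for tagged peaks that elute later. Can I trust that for just a few additions? Short products get hidden when an enzyme alternates neutral galactose with glycerol-phosphate, because one shortens retention while the other lengthens it. That would call for a high-percentage gel. My only donor is CDP-glycerol, so every added residue brings a negative charge and there is no neutral sugar to offset it. The products should come off progressively later, and I'll use the column as planned.

I'll start with a wild-type time course at 25–50 nM enzyme, 100 µM acceptor and 5 mM donor. From that I'll pick a time when product is obvious but plenty of acceptor remains. Then I'll run all the variants in duplicate at that time and the same enzyme concentration. Wild-type, no-enzyme and no-acceptor tubes go in with them, and everything gets quenched in the same way.

After spinning out any precipitate, I'll inject equal volumes and elute with a sodium chloride gradient at pH 8, following the tag's fluorescence. The gradient needs to end high enough to clear long chains. I'll put the acceptor standard at the start, middle and end of the queue so that drift doesn't pass for extension.

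For each trace, I'll integrate the remaining acceptor and all the later products, leaving out anything also present in the blanks. The fraction extended is product area divided by the sum of product and acceptor areas. A variant is active if it reproducibly gives later peaks above background, and a series of them shows repeated transfer.

Any variant that shows nothing gets an overnight incubation and another injection. If it still matches the blank, I'll record no detectable extension under these conditions.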